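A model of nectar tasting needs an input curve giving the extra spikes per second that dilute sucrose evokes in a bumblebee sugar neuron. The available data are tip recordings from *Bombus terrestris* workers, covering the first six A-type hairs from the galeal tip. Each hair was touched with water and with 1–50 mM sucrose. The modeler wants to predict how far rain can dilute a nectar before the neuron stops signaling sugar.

Start with what the electrode counts. At position h and concentration c,

N(h,c) = S(h,c) + W(h,c),

where S is sugar-driven firing and W is water-driven firing. Spike sorting cannot separate them. Since S(h,0) = 0, subtracting the blank gives

N(h,c) − N(h,0) = S(h,c) − [W(h,0) − W(h,c)].

Nonstimulating sugars drive W toward zero above about 10 mM. If sucrose acts similarly, the bracket grows from zero to nearly the whole water response. The curve then runs too low, and the model predicts that nectar loses its signal after too little rain.

The bracket depends jointly on h and c, so an additive position term cannot absorb it. But it cannot exceed W(h,0), so choosing hairs with little water firing keeps it small. Those are hairs 1–3.

Therefore, discard hairs 4–6 and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` to hairs 1–3 from every bee, with concentration as a factor. The contrasts against water supply the curve. Divide the nectar's concentration by the lowest significantly positive step, after multiplicity correction, to estimate the tolerable dilution.

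Support for these assumptions is limited. Check water counts by position, and use a lactose series to measure the remaining bracket.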